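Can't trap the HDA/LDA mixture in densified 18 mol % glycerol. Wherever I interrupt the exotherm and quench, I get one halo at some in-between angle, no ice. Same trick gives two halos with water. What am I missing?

There probably is no mixture to trap. At 18 mol % you have only about 4.6 waters per glycerol, and the distinct HDA to LDA transition fades out at roughly 10 to 15 mol %. Your exotherm is most likely a single densified glass relaxing continuously, so each quench freezes in one intermediate density.

The alternative is two unresolved halos, since glycerol adds its own scattering and reduces their separation. Missing a brief coexistence window is unlikely if you repeatedly catch intermediate positions. I would check in this order:

- Overlay your existing patterns, normalized consistently, and fit each as a weighted sum of the initial and final ones. A mixture should fit, with broadening midway and a common crossing point. A halo that slides at constant width favors relaxation, although small shifts can fit either model.
- Compare the final state with uncompressed 18 mol % glass cooled in liquid nitrogen. If the patterns match, you have simply recovered the ordinary glass. LDA would add intensity near 1.7 Å⁻¹, or 24° with Cu Kα.
- Scan a pressure-annealed sample by DSC to just past the exotherm, cool and rescan. HDA should show its own, lower glass transition before the exotherm, whereas a relaxing glass shows the same large one in both scans. The rescan alone cannot decide it. This test may not hold for every solute or preparation, so check it against a dilute sample and your diffraction.
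- Anneal partway up the exotherm for 10 to 30 minutes, quench and rescan by DSC. Relaxation typically erases the low-temperature side and pushes the onset upward, whereas a partly converted mixture tends to give a smaller peak in about the same place.

To see coexistence, go down to 2 to 5 mol %, with water, 8 and 12 mol % for comparison. Dilute samples freeze readily, so emulsify them and cool under about 0.3 GPa, or you may be studying amorphized ice in freeze-concentrated solution. Warm at 1 K/min or less in thin pieces to limit self-heating, quench at about half the heat release, and measure near 80 K.

If the halos still overlap, try Raman on the OD stretch with a few percent HOD. Bear in mind that continuous relaxation at ambient pressure does not by itself establish a critical point.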